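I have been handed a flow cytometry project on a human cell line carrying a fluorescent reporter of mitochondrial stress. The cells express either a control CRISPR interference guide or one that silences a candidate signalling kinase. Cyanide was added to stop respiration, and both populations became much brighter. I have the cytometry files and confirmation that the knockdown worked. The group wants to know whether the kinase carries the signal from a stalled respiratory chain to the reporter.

So far I can only say that cyanide induction survives the knockdown. Cyanide is reactive, and if it also reaches this promoter by another route, the cells will glow even with the real relay silenced. That happens with AOX2 in *Candida albicans*. I do not know whether it happens here, but a cytometer cannot tell two routes apart.

I will first run antimycin A and rotenone beside cyanide, in galactose medium and at several times. For each compound, I will divide the treated-minus-untreated fluorescence of the knockdown by the same difference in the control, using linear values. Low retention with both selective inhibitors would implicate the kinase, whatever cyanide does.

Next I need cells lacking Complex IV, cyanide's target, kept in a medium that supports them. I will compare them with their own untreated baseline, which may already be bright. If cyanide still raises the signal, it is doing something besides blocking that complex. Antimycin gets the same test in cells lacking Complex III. Only then will I interpret the knockdown.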